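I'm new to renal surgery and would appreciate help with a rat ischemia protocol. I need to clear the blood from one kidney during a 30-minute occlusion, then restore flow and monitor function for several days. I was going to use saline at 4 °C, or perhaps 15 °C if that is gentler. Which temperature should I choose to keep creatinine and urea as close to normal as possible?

Change the fluid, because urea rises considerably after saline at either temperature. With the same operation, it rises less over the first three days after histidine-tryptophan-ketoglutarate (HTK) preservation solution, and least with HTK at 4 °C. Cold saline flushing actually produces worse, more persistent injury than warm clamping alone, although the vessel work may contribute. Don't assume body-temperature saline is safe, either.

This is known in young male F344 rats with the opposite kidney removed. Results differ between labs, so build a check into your first run.

Put your HTK group beside shams, clamp-only rats, and rats whose vessels are cut and repaired without flushing. Add 4 °C saline if you will be claiming protection. Keep occlusion time equal, and use one pressure for all flushes. Test creatinine and urea at baseline and on days 1, 3 and 5, with blinded necrosis scoring on days 3 and 5. Shams should stay normal, and clamped rats should be improving by day 3.

Go with HTK at 4 °C, and retain the unflushed control, since HTK may not beat it.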